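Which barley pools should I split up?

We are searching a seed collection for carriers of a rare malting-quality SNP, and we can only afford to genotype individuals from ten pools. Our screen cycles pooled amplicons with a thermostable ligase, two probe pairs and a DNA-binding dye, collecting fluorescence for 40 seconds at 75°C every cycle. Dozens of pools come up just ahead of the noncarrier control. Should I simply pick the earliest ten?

Noncarrier signal comes from false ligation, which appears to continue during fluorescence collection, even 5–10°C above predicted probe Tms. Your ranking may therefore be mostly background. Ten surplus seconds can roughly triple detection and quantification limits.

Before choosing, reduce collection to your instrument's shortest reliable hold. Give one probe on each strand a Tm of 65–67°C, against 69–70°C for its partner. Support for this is limited, so confirm that the gap between noncarrier replicates and a low-frequency standard widens. Then rescreen, and split the earliest pools that precede the noncarrier mean Ct by over three standard deviations.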